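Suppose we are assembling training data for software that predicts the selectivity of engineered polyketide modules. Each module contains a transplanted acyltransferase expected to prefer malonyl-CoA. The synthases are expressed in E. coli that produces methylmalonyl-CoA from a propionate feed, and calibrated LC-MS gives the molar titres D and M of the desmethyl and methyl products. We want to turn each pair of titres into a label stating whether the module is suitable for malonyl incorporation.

Begin with two substrates competing for one module. Let a be the malonyl-CoA concentration and b the methylmalonyl-CoA concentration. Each product forms at a rate proportional to its substrate's concentration times the module's efficiency with that substrate. Dividing the rates, and treating the pools as roughly steady, gives the working model

D/M ≈ S × a/b,

where S is the ratio of efficiencies for the whole module.

Using D/M as selectivity thus assumes that a equals b. Yet propionate raises b, while regulation, fatty acid synthesis and stationary phase keep a low. Whenever a/b falls below 1/S, methyl product dominates, even if S is large. The software would learn to blame modules for the host's shortage.

One equation cannot determine both S and a/b, so we must change the supply. For the same module under two conditions, S cancels:

(D/M)₂/(D/M)₁ ≈ (a/b)₂/(a/b)₁.

Raising a should therefore raise D/M, and the shift can exceed a hundredfold. The procedure follows from this.

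1. Integrate Rhizobium trifolii matC and matB at a neutral site under lacUV5. They import malonate and convert it to malonyl-CoA, and feeding does little without them.
2. Grow cells in rich defined medium to OD600 0.6 and cool to 18 °C. Add 0.1 mM IPTG, 20 mM propionate for the other modules and 20 mM neutralized sodium malonate. Incubate for six days.
3. Test each host, with or without matBC, both with and without malonate. Titrate malonate at fixed propionate, watching titre and growth.
4. Record D, M, their ratio, the host and the feed. Verify that D itself increases and that this requires both genes and feed.
5. Assign labels from supplemented cultures, leaving propionate-only entries undetermined. Where the ratio stays flat, confirm by LC-MS that a increased.

These labels describe suitability, since calculating S requires both pool sizes. The size of the shift is poorly established across domains, and folding or gatekeeping may still matter, so test every module.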